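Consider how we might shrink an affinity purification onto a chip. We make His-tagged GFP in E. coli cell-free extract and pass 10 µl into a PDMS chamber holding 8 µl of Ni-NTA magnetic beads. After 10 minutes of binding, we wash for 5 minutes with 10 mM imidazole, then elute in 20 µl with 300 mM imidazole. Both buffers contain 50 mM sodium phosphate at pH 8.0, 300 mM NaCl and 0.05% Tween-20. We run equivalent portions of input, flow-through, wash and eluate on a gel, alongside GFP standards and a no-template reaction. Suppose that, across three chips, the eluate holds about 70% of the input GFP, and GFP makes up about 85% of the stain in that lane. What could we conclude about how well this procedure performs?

Ni-NTA purification was developed for cell lysates and relies on an accessible tag, suitable pH and little chelator or reductant. E. coli cell-free extract is similar material, although its added amino acids, magnesium and any DTT could weaken capture. Serious interference would leave most GFP in the flow-through, which 70% recovery rules out.

Tween-20 could alter binding to the beads or walls, but 0.05% is a routine, Ni-NTA-compatible concentration that mainly reduces nonspecific sticking. It is also part of the procedure being assessed, so any effect is already included in the measured recovery.

An extract protein migrating with GFP could inflate the estimates, but one abundant enough to matter would appear in the no-template reaction. Equivalent loading accounts for the volume change, and the standards allow band intensity to be converted to amount.

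The procedure therefore works well for this protein, giving about 70% recovery and about 85% purity by stain in one short step. The eluate is roughly 35% as concentrated in GFP as the input, because the volume doubles. The flow-through and wash lanes will show how much of the missing 30% escaped, with the balance probably retained on the beads or chip.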